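Antibody-coated beads can keep hold of small RNA through both washing and nuclease treatment. When they carry vesicles that are being loaded with that RNA by electric pulses, the beads' share is counted as cargo, and pulsed and unpulsed samples look alike.

Nitrocellulose membranes are supposed to catch RNA crosslinked to protein and let free RNA through. Some products also retain the free RNA, by an unknown mechanism, exaggerating the bound amount. In both cases, material held by the equipment is measured along with the material of interest.

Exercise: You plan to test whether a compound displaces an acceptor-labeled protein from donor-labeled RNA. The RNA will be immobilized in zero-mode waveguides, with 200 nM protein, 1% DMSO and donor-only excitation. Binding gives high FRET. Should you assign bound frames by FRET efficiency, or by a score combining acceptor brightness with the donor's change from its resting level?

Solution: A solid again sits within the measurement, where it can gather the detected molecule. The waveguide corresponds to the beads or membrane, and the labeled protein to the stray RNA. Protein stuck to the well raises acceptor intensity, A, even under donor-only excitation, while donor intensity, D, stays put. Efficiency, A/(A + D), rises without binding, so an effective compound could seem to leave protein on the RNA.

Unlike the bead and membrane readings, this one has a second channel that identifies real binding, because energy transfer dims the donor. Take the second option. Correct for background and bleed-through, remove donor blinks and bleaching, and find each molecule's unbound donor intensity, D0, from the median of its upper plateau. Calculate A × (D − D0)² frame by frame. This scales with brightness cubed, so give every trace its own threshold, starting at one eighth to one quarter of its bound level, provided that clears the noise.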